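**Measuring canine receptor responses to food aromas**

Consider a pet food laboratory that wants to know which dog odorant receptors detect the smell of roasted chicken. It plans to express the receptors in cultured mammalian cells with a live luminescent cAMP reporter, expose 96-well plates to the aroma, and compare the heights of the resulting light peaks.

The cells should remain under 50 µL of medium throughout the recording. Although a shallower layer seems to offer the aroma an easier path, it weakens vapor responses in HEK293T cells carrying receptors such as OR9Q2 with GloSensor. There, about two thirds of the peak is lost on going from 50 to 20 µL. The size of any loss with dog receptors is unknown, but the precaution is nearly free. Because unequal volumes can pass for receptor differences, give every test well and every blank the same 50 µL.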